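Setting the polymer content of PEG microgels made in PEG-dextran mixtures

When a two-phase mixture of four-arm 20 kDa PEG-norbornene and 40 kDa dextran is vortexed and photocured immediately, the polymer content of the packed, water-swollen microgel pellet rises linearly with overall PEG concentration. It does not follow the tie-line's PEG-rich endpoint: different endpoints can give similar pellets, and a shared endpoint quite different ones. Expect roughly 1–2 wt% polymer, counting water between particles, with doubled PEG giving about half as much again.

Mixing may partly homogenize the phases, but this has not been shown. Gel might instead form in the dextran-rich phase or at the interface, governed by cross-linker supply, so recalibrate if you change the cross-linker or its ratio.

1. Space batches across 2.2–5.3 wt% overall PEG, with about 22–39% dextran, inside the two-phase region. PEG/dextran percentages of 2.2/32.48, 3.5/30.97 and 5.3/28.88 share one tie-line.

2. Keep the chemistry fixed. A workable recipe uses PBS, 5 mM LAP photoinitiator and a dithiol peptide at a thiol:norbornene ratio of 0.75.

3. Vortex at maximum for 1–2 minutes (about 15 for 39% dextran, added as powder), then cure at 365 nm and 50 mW/cm² for 180 seconds. Keep the delay short and constant. At 3.5% PEG and 31% dextran, waiting 20 minutes changes polymer content little, but 35 minutes raises it by about half, and an hour may leave almost no pellet.

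4. Wash, swell overnight in deionized water and pack identically, for example at 20,000 rcf for an hour. Let pellets recover overnight, then decant. By thermogravimetry, divide mass lost at about 350–425 °C by wet mass.

5. If stiffness matters, fit it against both overall PEG and the dextran-rich to PEG-rich volume ratio, [(Pt − P)/(P − Pb)] × (1.0/1.1). P, Pt and Pb are PEG concentrations overall, in the PEG-rich phase and in the dextran-rich phase; the last factor is the assumed density ratio. At a given overall PEG, higher volume ratios tend to go with softer particles and scaffolds, though single-particle predictions remain rough.

The rule is not established for other polymer pairs, pre-equilibrated phases or microfluidic droplets. Tie-lines remain the right tool for equilibrium compositions and phase volumes.

To check your process, compare pellets from low and high PEG on one tie-line, plus a third formulation matching one PEG level on another. If content follows overall PEG, try interpolating to your target. If it follows endpoints, use tie-lines. If both or neither, check delay and packing, then fit both variables. Without this check, design by overall PEG.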